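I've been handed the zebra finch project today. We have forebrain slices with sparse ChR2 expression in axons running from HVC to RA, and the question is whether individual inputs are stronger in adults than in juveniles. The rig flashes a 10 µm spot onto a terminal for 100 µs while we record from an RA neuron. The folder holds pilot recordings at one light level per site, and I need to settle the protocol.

My default would be to dim the laser to 50% failures and average the successes, but that assumes the terminal responds fully or not at all. With a brief flash directly on it, I could instead get tardy, poorly timed events no bigger than minis, perhaps 40% of the real unitary current. The proposed reason is that sluggish depolarization lets in little calcium. I might end up comparing single vesicles across ages and miss a difference in how many are released.

Above all, then, I need a recruitment curve for every terminal. I'll find an isolated spot, begin below threshold and work upward in energy (power × duration), taking 80–100 sweeps each time. My detection window must extend at least 10 ms, or I'll score late events as failures.

I want separate plots of failures, success size, latency and the SD of latency. I'll also fit mean response with a sigmoid and scale energy to its midpoint to compare sites. A shared setting won't do, since midpoints can span roughly twentyfold.

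Only plateau amplitudes go into the age comparison. I'll use the first energy where success size and failure rate stop changing and onsets cluster tightly, even if occasional failures remain. Early growth won't make me assume a second axon, though a later jump would worry me.

The small spot has to provide isolation. At working energy, I'll shift it 2 µm at a time and require the response to vanish within about one diameter. I won't go brighter, since that enlarges the activated area. I'll also compare against minis and electrical responses, and finish with TTX, remembering that block only proves sodium channel dependence.

This concern rests on thin cerebellar evidence, and reports elsewhere are inconsistent. Finch terminals may behave differently, so my first job is to see whether successes actually grow above threshold at either age.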